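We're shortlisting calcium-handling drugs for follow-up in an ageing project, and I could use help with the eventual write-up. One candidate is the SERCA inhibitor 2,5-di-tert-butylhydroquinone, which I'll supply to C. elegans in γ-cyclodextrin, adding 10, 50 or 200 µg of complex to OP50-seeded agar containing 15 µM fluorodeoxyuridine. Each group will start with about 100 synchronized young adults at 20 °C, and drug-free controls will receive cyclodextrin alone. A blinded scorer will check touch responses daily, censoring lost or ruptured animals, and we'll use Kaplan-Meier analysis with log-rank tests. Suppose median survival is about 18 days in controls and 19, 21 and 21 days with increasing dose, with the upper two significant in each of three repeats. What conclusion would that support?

It would support the conclusion that the compound reproducibly extends median lifespan under these conditions by about three days, or roughly 17%, at 50 and 200 µg of complex. That earns it a place on your shortlist.

The cyclodextrin control accounts for the carrier, all groups share the fluorodeoxyuridine, and blinded scoring with significance in three repeats makes bias or chance unlikely. The equal medians at the upper doses suggest a plateau, while the one-day gain at 10 µg remains unestablished.

Because this is a hydroquinone, redox chemistry could contribute alongside SERCA inhibition. That would matter if you claimed that inhibiting the pump causes the extension, but the worms live longer by either route, and that is what you are selecting on. The mechanism belongs in the follow-up, for example by testing dependence on sca-1, the worm SERCA gene.

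You could write: "The SERCA inhibitor 2,5-di-tert-butylhydroquinone increased median survival from about 18 to 21 days in fluorodeoxyuridine-treated C. elegans at 20 °C in three independent experiments."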